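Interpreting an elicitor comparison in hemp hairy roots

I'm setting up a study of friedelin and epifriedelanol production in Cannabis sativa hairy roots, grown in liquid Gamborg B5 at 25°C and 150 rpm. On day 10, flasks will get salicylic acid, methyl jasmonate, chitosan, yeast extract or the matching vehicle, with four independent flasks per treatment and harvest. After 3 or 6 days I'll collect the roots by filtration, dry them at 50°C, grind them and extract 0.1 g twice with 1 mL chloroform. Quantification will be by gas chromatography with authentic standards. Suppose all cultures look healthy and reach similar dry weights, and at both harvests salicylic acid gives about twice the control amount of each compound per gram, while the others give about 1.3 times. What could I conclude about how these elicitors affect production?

Matched vehicles, independent flasks and similar dry weights exclude solvent effects and apparent enrichment through stunted growth. If the ranking nevertheless proved wrong, the step these controls could not see would be filtration, where anything released into the medium is discarded.

For that loss to erase salicylic acid's lead, another elicitor would have to release an extra amount equal to about 70% of the control roots' entire content, or roughly a third of its own total. Friedelin and epifriedelanol are highly hydrophobic, unglycosylated triterpenes with negligible water solubility. They should remain in membranes and waxy wall material, and B5 provides no oil, resin or cyclodextrin to draw them out. Some could leave on shed cells or adsorb to chitosan, but healthy cultures of similar mass are unlikely to lose so much. Secretion is therefore an improbable explanation for the ranking.

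A second possibility is incomplete extraction, which authentic standards would not reveal. Two small chloroform extractions may leave some material behind, but chloroform dissolves both compounds well, and the samples are the same tissue, dried and ground alike. Recovery would have to differ by about half as much again between treatments to produce the gap between 2 and 1.3. A shared, modest shortfall is much more likely, and would leave the ratios intact.

The supported conclusion is that, at the doses tested, salicylic acid is the most effective of the four elicitors, roughly doubling root accumulation of both compounds at three and six days. Because biomass is similar, it also roughly doubles the amount recoverable from the roots of each flask. The others give smaller increases of about 30%, provided that this exceeds the variation between flasks, and cannot be ranked among themselves. These results describe net accumulation and do not establish the biosynthetic mechanism or which elicitor would win at its own optimal dose.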